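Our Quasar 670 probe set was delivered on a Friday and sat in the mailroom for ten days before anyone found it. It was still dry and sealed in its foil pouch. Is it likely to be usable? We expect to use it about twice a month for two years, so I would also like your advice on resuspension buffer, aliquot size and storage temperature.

Yes, it is very likely fine. Dry oligos tolerate weeks at room temperature, and the foil protected the dye from light.

Assuming this is a standard 5 nmol smFISH set, I would handle it as follows.

1. Spin the tube briefly before opening, since the pellet may have come loose in transit.
2. Add 400 µL of nuclease-free TE (10 mM Tris, 1 mM EDTA, pH 8.0) for a 12.5 µM stock, scaling the volume if the label shows a different amount. Nuclease-free water also works, but TE holds the pH steady during long storage.
3. Leave it for about ten minutes in the dark, then vortex and spin down.
4. Make 25 aliquots of about 16 µL in tightly sealing, low-binding tubes. That gives you one per month, each thawed only once or twice. Much smaller volumes tend to dry out.
5. Store them in a lightproof box at -20 °C, in a freezer without automatic defrost. If you have space at -80 °C, put the second year's supply there. The tube in use can stay dark at 4 °C for the month.

Start with 1 µL of stock per 100 µL of hybridization buffer, which gives 125 nM. Each aliquot then covers about eight such hybridizations per session. Dilute only what you need that day.

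For the first run, use a sample known to express the target alongside a no-probe control. Save the images and exposure settings as a reference for later aliquots. If the signal is weak, check permeabilization, RNA preservation and your Cy5 filter set, then try 250 nM. A previously successful probe run in parallel will help separate a sample problem from a probe problem, and if only the new set fails, ask the supplier about a replacement.

Quasar 670 is more likely to suffer on the microscope than in the mailroom, so use fresh antifade, image soon after mounting and acquire that channel first.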